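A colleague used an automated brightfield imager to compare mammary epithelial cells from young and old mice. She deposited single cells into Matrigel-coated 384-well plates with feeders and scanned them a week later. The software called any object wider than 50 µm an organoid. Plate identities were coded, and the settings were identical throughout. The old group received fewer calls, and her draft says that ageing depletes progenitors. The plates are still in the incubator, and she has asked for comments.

The scans support a statement about visible organoid formation only. A progenitor whose clone stays below 50 µm gets the same score as a dead cell. If age merely makes clones smaller, the software will report depletion anyway. Coded plates, a common threshold and further repeats all leave that error intact. It can reach about twofold in a population with small clones, such as mammary luminal cells, although its size in these age groups has to be measured.

The essential revision is to test what each well contains, especially where the imager found nothing.

1. Save the day 7 calls and leave the plates unfixed.
2. Recover each well individually using 5 mg/ml dispase at 37°C for 60–90 minutes. Follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette the cells apart.
3. Transfer them to adherent culture with irradiated fibroblasts and mammary colony medium containing serum, EGF and 10 µM Y-27632, under 5% oxygen. Use the entire harvest from small or undetected clones and a known fraction from large ones.
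4. After 6–7 days, call the source well positive if any epithelial colony has grown.
5. Divide positive wells by assayed wells for frequency. Separately, divide each colony count by the fraction plated for output, and show its median and spread.
6. Compare the software calls with the colony results within each age group. Repeat the analysis requiring several colonies, since an undivided founder could supply one.

If there are too many wells, she can sample called and uncalled wells at random. Frequency is then v × a + (1 − v) × b, where v is the fraction called, and a and b are the proportions of called and uncalled wells that yield colonies.

Similar frequencies with lower output would mean that old progenitors are as common but less productive. Either outcome describes potential after culture, and any claim about stem cells would need transplantation.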